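A glance at fixed fruit fly brains would suggest that certain clock neurons have smooth endings. Alive, those endings bristle with fine protrusions, which vanish on fixation, probably because they are poorly stabilised. The surviving branches look reassuringly normal.

Sea urchin embryos mislead similarly. Most of their signalling protein Ephrin sits on slender cell projections, which routine fixation loses while the expected tissue still stains. Both specimens change during preservation, yet remain believable.

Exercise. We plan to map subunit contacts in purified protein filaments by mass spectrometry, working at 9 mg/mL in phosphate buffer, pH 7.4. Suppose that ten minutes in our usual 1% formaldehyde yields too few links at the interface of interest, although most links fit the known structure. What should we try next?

Solution. Every contact is inferred from treated material, and a treatment can rearrange what it immobilises. The filaments correspond to the delicate projections, and the plausible links to the convincing stain. Here, however, damage also adds structure: 1% formaldehyde can disrupt assemblies and aggregate purified protein within ten minutes, even while most links still fit. Raising the dose risks mapping contacts made in the tube.

Change reagent instead. BS³ at 1-10 mM leaves X-ray scattering essentially unchanged for up to an hour. Start at 1 mM for 30 minutes, quench with 20-50 mM Tris, pH 8, and check linkage on a denaturing gel. Formaldehyde at 0.1% largely preserves shape for 20 minutes, but gives still fewer links. Accept a condition only if its scattering matches untreated filaments.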